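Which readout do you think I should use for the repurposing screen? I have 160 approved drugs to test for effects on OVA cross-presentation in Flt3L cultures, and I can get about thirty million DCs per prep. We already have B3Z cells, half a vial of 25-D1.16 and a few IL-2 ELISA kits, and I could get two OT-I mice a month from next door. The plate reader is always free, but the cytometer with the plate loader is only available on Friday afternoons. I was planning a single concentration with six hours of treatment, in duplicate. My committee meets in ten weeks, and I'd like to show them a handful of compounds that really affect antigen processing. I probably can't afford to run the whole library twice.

Use B3Z with CPRG on the plate reader, and save OT-I cells and the ELISAs for confirmation. B3Z is cheap and largely independent of costimulation, so you'll get fewer hits that merely alter maturation. 25-D1.16 is usually too insensitive for cross-presented OVA.

1. Spend weeks one to three on a pilot. Use 50,000 DCs per well, titrate low-endotoxin OVA from 0.1 to 2 mg/ml and choose a roughly half-maximal dose. Check that prefixed DCs don't present it, which would indicate free peptide. Only commit the library once vehicle and an inhibitor control, such as 1 µM epoxomicin, separate reliably, ideally with Z′ near 0.5.

2. Screen in weeks four and five at 10 µM and 0.1% DMSO. Duplicates fill four plates with 16 control wells each and need about 19 million DCs. Put replicates on separate plates in different positions, with vehicle, no-OVA and inhibitor controls on each.

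3. Add drugs 30 minutes before OVA. At six hours, wash, fix in 0.5% paraformaldehyde for ten minutes, quench with glycine and wash well, so that processing stops and little drug reaches the B3Z. Add 100,000 B3Z overnight, lyse with CPRG and read at 570 nm several times before saturation.

4. In weeks six and seven, retest the best 15 to 20 at three doses, alongside viability and subsaturating peptide controls. Drop compounds that shift peptide and protein responses equally.

5. Use weeks eight and nine to confirm about five with fresh compound and OT-I IL-2. Book those Fridays for fluorescent OVA uptake and surface H-2Kb. Altered presentation with normal uptake, Kb and peptide responses is your evidence for a processing effect.

If the pilot signal is weak, try thoroughly washed unfixed DCs, then OVA immune complexes. Failing that, screen with OT-I cells, as one mouse can usually cover four plates at 20,000 per well. Start Flt3L cultures weekly, so that a failed prep doesn't cost you another nine days.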